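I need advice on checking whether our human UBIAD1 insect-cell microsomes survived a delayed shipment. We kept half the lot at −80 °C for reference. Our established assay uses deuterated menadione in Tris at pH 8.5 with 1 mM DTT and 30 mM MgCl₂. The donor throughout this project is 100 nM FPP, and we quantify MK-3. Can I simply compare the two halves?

Yes, use your established assay. Added magnesium becomes a problem in these microsomes with GGPP, whose conversion to MK-4 is greatest without it. You use only FPP, which, like GPP, benefits from supplementation up to 30 mM.

Run replicates of both halves together at equal protein, within the linear time range. Subtract the blank and divide the shipped rate by the reference rate to obtain the surviving activity. Magnesium and pH responses differ between labs, so recheck them when you change preparations, but this comparison needs no new buffer.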